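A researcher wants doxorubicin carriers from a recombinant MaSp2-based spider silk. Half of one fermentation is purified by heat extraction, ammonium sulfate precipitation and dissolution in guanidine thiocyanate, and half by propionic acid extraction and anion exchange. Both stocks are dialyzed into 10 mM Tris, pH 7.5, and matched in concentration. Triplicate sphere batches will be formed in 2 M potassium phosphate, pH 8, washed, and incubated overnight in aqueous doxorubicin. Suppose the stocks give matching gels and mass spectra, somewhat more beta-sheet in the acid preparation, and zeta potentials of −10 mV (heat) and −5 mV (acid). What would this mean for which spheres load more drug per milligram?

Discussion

The quantity to predict is drug held per milligram of washed spheres after a night of soaking. Matching gels and mass spectra make truncation or covalent modification unlikely explanations for any difference, and matched concentrations remove another. That leaves charge, conformation and the particle structure they produce.

Doxorubicin is mostly cationic near neutral pH, so the heat preparation, at −10 mV, should attract it faster initially. However, these potentials describe the stocks before exposure to 2 M phosphate. Even if the spheres inherit them, the first drug to bind will begin cancelling that attraction. For smooth, micrometer-sized spheres in dilute buffer, a 5 mV gap corresponds to well under a microgram of doxorubicin per milligram. Useful loading must therefore come from hours of inward diffusion, binding and drug stacking, and identical sequences offer the same ionizable groups per milligram.

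Extra beta-sheet could exclude drug from the acid preparation by making it more crystalline. Yet phosphate drives beta-sheet formation in both stocks, so a modest starting gap should narrow. Its more lasting effect is probably on assembly. Guanidine thiocyanate unfolds the heat-purified silk, leaving chains that can condense into fluid droplets and compact before setting. The acid-purified silk never receives that reset, and its existing sheets and weaker repulsion favor early aggregation. Clusters that solidify before fusing tend to leave pores, which would survive washing and expose more internal binding surface.

Overnight incubation could erase that advantage if drug fully penetrated both kinds of sphere. But doxorubicin binds and self-associates as it enters, slowing its own advance through dense protein, so accessibility may well still matter by morning.

The forecast is that the acid-purified spheres will load more per milligram, through looser internal packing. This is only somewhat more likely than not, because porosity is inferred. Include a sphere-free drug incubation, since doxorubicin lost overnight to tube walls or degradation would otherwise count as loaded.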